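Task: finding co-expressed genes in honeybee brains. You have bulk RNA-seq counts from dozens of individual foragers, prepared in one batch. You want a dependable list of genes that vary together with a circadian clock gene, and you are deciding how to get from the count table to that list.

Most people scale by total counts and trust a clean PCA. However, many genes are not proportional to library size, even within one batch, so scaling leaves or introduces trends that create or hide correlations.

**Check:** Spearman-correlate each normalized gene with log library size. Without dependence, about 95% fall within ±2/√n for n bees. Inspect both tails.

**Fix:** If dependence is clear and you have no biological subgroups, regress each gene's log expression on log library size and correlate the residuals. This also removes biology linked to library size, so confirm key pairs independently.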